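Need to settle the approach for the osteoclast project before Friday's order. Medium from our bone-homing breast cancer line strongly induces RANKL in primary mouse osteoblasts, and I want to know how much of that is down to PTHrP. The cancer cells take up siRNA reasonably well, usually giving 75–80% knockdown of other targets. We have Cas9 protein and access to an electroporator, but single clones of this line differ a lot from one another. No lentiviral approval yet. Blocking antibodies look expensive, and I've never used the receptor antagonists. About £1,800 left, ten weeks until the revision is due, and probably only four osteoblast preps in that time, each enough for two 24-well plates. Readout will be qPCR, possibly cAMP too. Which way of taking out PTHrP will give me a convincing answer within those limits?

I'd electroporate Cas9 with synthetic guides against PTHLH and use the uncloned knockout pools. That avoids clonal variation and should remove more PTHrP than siRNA, where the remainder could still drive substantial RANKL induction.

Order three guides targeting the shared coding region, at or before the part encoding residues 1–34, plus a control guide. Sequence the pools after about five days and keep the best two, aiming for over 85% frameshifts. Allow four weeks to reach conditioned medium, matched for cell number and frozen in aliquots.

Also order PTHrP(1–34) for add-back and the antagonist PTHrP(7–34) as an independent check. Budget roughly £1,000–1,200 including sequencing, subject to quotes, and spend any surplus after qPCR on measuring secreted PTHrP.

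Use the first osteoblast prep to find a subsaturating dilution of control medium and compare RANKL at 4 and 24 hours. Use that dilution for the knockout media too, since at full strength residual PTHrP and other factors could hide a real loss. Check that 1–10 µM antagonist, added 30 minutes beforehand, blocks 1 nM agonist. A 15-minute cAMP assay with IBMX shows this quickly.

The other three preps are your replicates. Compare unconditioned medium, control medium with and without antagonist, and both knockouts with and without add-back, ideally at the concentration in diluted control medium. Report the fraction of induction lost in each prep. That fraction can depend on dose, so give the dilution and any undiluted result.

If editing is poor by week three, switch to two independent siRNAs, backed by the antagonist.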